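A cardiac electrophysiologist would naturally assume that pacing makes a comparison fairer, since all the cells then beat at one rate. From my reading, it can hide genetic differences in beat duration between stem-cell-derived heart cells, probably by firing them before their starting voltages diverge. I take from this that standardising a living preparation can overwrite what I came to measure.

Now for the protocol on my desk.

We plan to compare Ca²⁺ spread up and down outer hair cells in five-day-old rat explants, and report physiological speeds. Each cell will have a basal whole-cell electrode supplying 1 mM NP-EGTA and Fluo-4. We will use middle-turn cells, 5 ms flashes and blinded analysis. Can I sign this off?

Our standardiser is the electrode, which fixes the cell's contents as pacing fixes the rhythm. Those contents govern Ca²⁺ movement. Native buffers leave, and unphotolysed cage keeps arriving, probably trapping Ca²⁺ near the base. Whereas pacing hides a difference, patching can invent one: baseward spread can look half as fast as apexward, with both too slow.

I cannot sign yet. Moving the electrode to mid-cell would leave it in the path, so we should give up known concentrations and flash intact, ester-loaded cells. I will specify NP-EGTA AM and Fluo-4 AM at 20 µM each, with 250 µM sulfinpyrazone, for 40 minutes at 37°C. After three rinses we will image immediately, comparing directions within batches at matched amplitudes.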